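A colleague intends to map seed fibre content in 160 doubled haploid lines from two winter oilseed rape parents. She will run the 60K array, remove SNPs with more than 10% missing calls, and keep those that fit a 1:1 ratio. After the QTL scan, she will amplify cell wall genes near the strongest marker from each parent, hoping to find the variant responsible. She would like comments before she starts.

The scan may locate the QTL accurately, but the gene comparison assumes that both parents have those genes. A SNP can pass both filters even where a duplicated A segment has replaced its C homoeologue. This is known for one C05 segment, and its frequency elsewhere is unsettled.

My main request is to restore the discarded markers around the peak. A run that fails in one parent and the same half of the progeny should be scored as a single present-or-absent marker, even if it contains a few successful SNPs. Compare fibre content between the two classes.

Should such a run appear, I suggest following it up with about tenfold long-read coverage of the affected parent. Align to the intact parent's assembly without secondary alignments. Depth relative to the chromosome average should be near zero over a replaced segment and near two over its homoeologue. Confirm both borders by sequencing across them.

She can order the gene primers if neighbouring calls are normal and both parents have normal depth at both homoeologues. If a copy is missing, she should genotype its presence and consider lost and doubled genes alike.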